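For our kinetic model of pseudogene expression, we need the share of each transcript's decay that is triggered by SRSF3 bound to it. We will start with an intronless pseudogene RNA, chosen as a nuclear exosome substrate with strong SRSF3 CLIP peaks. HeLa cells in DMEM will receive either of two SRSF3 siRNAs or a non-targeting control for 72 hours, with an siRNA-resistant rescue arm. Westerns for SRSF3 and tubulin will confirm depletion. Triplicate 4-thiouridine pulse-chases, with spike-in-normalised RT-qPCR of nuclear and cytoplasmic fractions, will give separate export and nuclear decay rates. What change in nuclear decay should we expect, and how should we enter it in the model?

If bound SRSF3 helps recruit the exosome, depletion should slow nuclear decay. However, CLIP peaks establish neither occupancy nor function, so they cannot tell you by how much.

Several ordinary problems are already covered. Two siRNAs and a rescue make off-target effects unlikely, and spike-ins protect against global shifts in RNA content. SRSF3 also promotes export, but your fractionated chase estimates that separately, so retention need not be mistaken for stabilisation.

The harder problem is attributing a change to SRSF3 on this particular RNA. Over 72 hours, its loss alters the splicing, polyadenylation and export of many transcripts and slows proliferation. That could change the supply of exosome cofactors or the load of competing substrates. Your RNA could therefore become more stable even if its own SRSF3 does nothing. The rescue would reverse direct and indirect effects alike, and the Westerns would look the same either way. A halving of the decay constant could mean that half of decay is triggered by bound SRSF3, or that none is.

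Separating these requires removing the binding while leaving the cell otherwise intact. I would express the wild-type RNA and a version with point mutations in the CLIP-supported motifs from the same genomic site, then run your chase on both, with and without knockdown. Confirm that the mutant has lost binding. Because mutations can also change folding or other contacts, its stability advantage should largely vanish on depletion if SRSF3 is responsible.

If it does, write nuclear decay as a basal constant, given by the mutant, plus a binding-dependent constant, given by wild type minus mutant in control cells. Dividing that difference by the wild-type constant gives this transcript's share of nuclear decay, with export kept separate.

Slower decay after knockdown is plausible, but entering that change as the bound share risks building a cell-wide disturbance into your model as a direct mechanism. Take the parameter from the mutant comparison.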